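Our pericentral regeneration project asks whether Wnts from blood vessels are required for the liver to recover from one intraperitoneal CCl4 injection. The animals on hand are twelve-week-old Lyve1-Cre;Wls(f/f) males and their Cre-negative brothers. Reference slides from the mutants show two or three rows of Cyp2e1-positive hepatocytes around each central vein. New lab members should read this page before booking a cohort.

Livers already lacking endothelial Wls can remain apparently unharmed by one CCl4 dose, even where Cyp2e1 persists.

1. Book Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls instead, because uninjured animals reveal nothing about repair.
2. Inject CCl4 first and follow with three daily tamoxifen doses, so that zonation is intact during exposure.
3. Verify matching day 2 ALT/AST and comparable necrosis, because recovery comparisons require similar starting lesions.
4. Repeat those measurements for every new genotype, because weakened pericentral markers can also accompany partial protection or none.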